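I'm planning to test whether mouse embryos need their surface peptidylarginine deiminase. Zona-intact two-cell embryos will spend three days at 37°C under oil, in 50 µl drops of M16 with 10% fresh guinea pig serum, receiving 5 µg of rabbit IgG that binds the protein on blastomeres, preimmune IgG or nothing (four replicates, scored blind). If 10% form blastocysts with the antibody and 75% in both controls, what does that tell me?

Let's draw what is in the drop. We have an embryo, rabbit IgG at 100 µg/ml, and 10% fresh guinea pig serum, all at 37°C. The zona lets antibodies through, so the blastomeres become coated. We hope that this blocks the deiminase, but we should ask what else happens to a coated cell.

Fresh guinea pig serum is a rich source of complement, and rabbit IgG clustered on a membrane activates it efficiently. Complement also crosses the zona. We have essentially assembled the reagents for immunosurgery, at concentrations that could readily lyse cells within hours, whatever the antigen does. Do our controls catch that? Preimmune IgG doesn't coat the cells, so it doesn't recruit complement to them. The 75% in both controls shows only that the serum is tolerated without bound antibody.

We might also wonder whether any IgG coat would hinder cleavage through bulk or cross-linking. To take us from 75% to 10%, it would have to stop nearly nine in ten otherwise successful embryos. That is possible if it disrupts something like adhesion, but is unlikely from coating alone, and it is a much weaker explanation than complement.

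So the result would most likely reflect complement-mediated killing. It would fit with the antigen being accessible on the surface, but wouldn't tell us that embryos need it. We should repeat with serum heated at 56°C for 30 minutes, or simply M16 with albumin, keeping a fresh-serum arm alongside and checking for swelling and propidium iodide uptake in the first few hours. If development recovers without active complement, we have explained the loss. If the block persists, Fab fragments, antigen-absorbed antibody and a control antibody against another surface protein will help us decide whether it is specific to the deiminase.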